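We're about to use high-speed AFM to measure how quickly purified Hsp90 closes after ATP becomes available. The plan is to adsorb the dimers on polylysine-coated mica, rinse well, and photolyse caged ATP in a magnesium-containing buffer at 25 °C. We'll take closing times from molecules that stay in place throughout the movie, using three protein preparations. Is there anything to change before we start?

Yes, I would reconsider how the molecules are held. You attach them firmly and then select the least mobile, although the quantity you want is a movement. Contacts that anchor a protein may have to break before its domains can travel, and a charged surface may also divert a ligand of opposite charge. The easiest molecules to image can therefore be the slowest to act.

Hsp90's two arms have to come together, and polylysine could hold them apart or bind the ATP. Closing would look too slow or too rare. I can't say that it happens with Hsp90, but the ATP-gated channel P2X4 gives reason to check. Its shape change takes 1 mM ATP and minutes on poly-D-lysine, yet only seconds after photolysis of 200 µM caged ATP on KCl-treated mica. The coating is probably responsible, though the mechanism is unsettled.

Before collecting rates, find the loosest attachment that you can still image. Try uncoated mica soaked for 30 minutes in 1 M KCl and 10 mM Tris-HCl, pH 8.0, then rinsed into your buffer. Compare it with polylysine, keeping pH and ATP release identical. If the coating interferes, closing should come sooner or more often without it. Rinse gently after adsorption and keep the moving dimers in your analysis. Locate them frame by frame, and where detail is poor, align and average about ten at the same delay after uncaging, checking the averages against individual molecules.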